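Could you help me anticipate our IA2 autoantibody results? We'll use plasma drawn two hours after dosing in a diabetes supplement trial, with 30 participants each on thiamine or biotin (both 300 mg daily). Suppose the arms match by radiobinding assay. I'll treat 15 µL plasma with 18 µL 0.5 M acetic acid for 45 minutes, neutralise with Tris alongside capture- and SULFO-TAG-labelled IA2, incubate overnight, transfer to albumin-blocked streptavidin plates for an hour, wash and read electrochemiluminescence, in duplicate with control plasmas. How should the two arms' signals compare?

The biotin arm should read much lower than the thiamine arm, with many truly positive samples falling to or near background, even though their antibody levels match.

I take your capture label to be biotin, since the plates are streptavidin. Signal requires an autoantibody to bridge biotinylated IA2 and SULFO-TAG IA2, and that complex must then find a vacant streptavidin site. Two hours after a 300 mg dose, plasma biotin is near its peak, at roughly several micromolar. Your 15 µL therefore contains tens of picomoles, whereas a well binds on the order of a picomole or less. Even if you transfer only part of the mixture, free biotin should be in excess, and it reaches the surface faster than the large complexes do. Those complexes are then lost in the wash.

Acetic acid doesn't destroy biotin, albumin blocking doesn't stop it binding, and no step removes it before capture. Thiamine doesn't compete for streptavidin, so that arm should read normally. The usual radiobinding assay captures antibodies with protein A and is unaffected. Your duplicates will agree and ordinary control plasmas will pass, so the artefact could easily be mistaken for biotin lowering autoantibodies.

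Use the radiobinding results for the comparison, or remove free biotin by desalting or with sufficient streptavidin beads before adding labelled IA2. Alternatively, draw blood after a washout of about a week. Confirm that any removal step restores the signal of a positive plasma spiked with biotin.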